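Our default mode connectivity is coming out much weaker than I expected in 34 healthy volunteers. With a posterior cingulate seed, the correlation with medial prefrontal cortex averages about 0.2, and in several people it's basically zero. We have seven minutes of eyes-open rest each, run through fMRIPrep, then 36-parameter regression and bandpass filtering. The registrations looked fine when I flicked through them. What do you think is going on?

My best bet is overly aggressive denoising, since I'd expect roughly 0.4 to 0.6. Seven minutes filtered to 0.01 to 0.08 Hz leaves about 60 degrees of freedom, and your regressors can consume 36.

Rerun five people, including some near zero, with six motion parameters, mean white matter and CSF, a 0.008 Hz high-pass and 6 mm smoothing. Their whole-brain seed maps should separate the possibilities:

- If the network returns, adopt a leaner model, such as motion plus five aCompCor components. Filter and regress in one step, because doing them sequentially can reintroduce noise. Omitting global signal regression can itself raise correlations, so look for distinct peaks.
- If prefrontal cortex lights up beside your target, or the seed misses, fix the regions. Try 8 mm spheres near MNI (0, -52, 26) and (0, 52, 6), and check you're using standard-space outputs.
- If the angular gyri appear without prefrontal cortex, check temporal SNR for dropout, which good registration can hide. Move the target dorsally if needed.
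- If only some people remain weak, check motion and sleepiness. Censor frames above 0.5 mm framewise displacement, keeping at least five minutes.

If everything stays weak, confirm the filter's TR and run group ICA with dual regression. A clear network there points back to your seed analysis.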